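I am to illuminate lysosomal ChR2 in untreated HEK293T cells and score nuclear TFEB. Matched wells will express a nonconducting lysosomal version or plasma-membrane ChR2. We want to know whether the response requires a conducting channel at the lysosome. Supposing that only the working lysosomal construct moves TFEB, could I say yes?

I would be opening a leak beside an active pump. That can shift a gradient the unexpected way, probably because escaping charge lets the pump work harder. With V-ATPase running, ChR2 acidifies these lysosomes, and it alkalinises them only under pump blockade. Anyone needing a drug-free pH rise should use NpHR3.0 at 594 nm.

The reversal can mislead me only if my conclusion depends on which way pH moves, and mine concerns location and conduction. Acidification may well occur, but the nonconducting version still tests ion flow, and the surface version still tests location. So I could say yes. I will keep ChR2, give all three groups identical 488 nm illumination, and compare their nuclear TFEB as planned.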